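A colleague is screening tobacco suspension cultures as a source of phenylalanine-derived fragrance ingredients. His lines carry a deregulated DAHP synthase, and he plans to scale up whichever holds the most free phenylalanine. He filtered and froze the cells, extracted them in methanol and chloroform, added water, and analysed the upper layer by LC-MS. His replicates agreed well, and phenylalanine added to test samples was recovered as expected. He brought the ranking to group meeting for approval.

Partitioning with water and validating by spike recovery is standard practice, but it misses phenylalanine created during preparation. Cells with deregulated DAHP synthase can build up arogenate, about half of which converts to phenylalanine without a buffer. His leading culture might simply be the one richest in arogenate.

Before scaling up, he should prepare fresh extracts and divide each into two 175 µL portions, adding 75 µL of chloroform to both. One receives 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10, and its upper layer is freeze-dried and taken up in 100 µL of 80% methanol containing 1 mM NaOH. The other receives water and no NaOH. If the water portion has more phenylalanine and less arogenate, the original screen was biased. This pairing matters because the error, which can reach sixfold in arogenate-rich leaves, may be smaller in cultured cells.

Both portions need zwitterionic HILIC, since arogenate also generates a second, later peak at phenylalanine's m/z of 164.071 in negative mode. He should rank the alkaline samples using only the peak that coelutes with a phenylalanine standard.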